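Nanodisks are meant to get a greasy signalling protein to cells in culture. Give loaded disks to mouse blood progenitors, and you get more cells than with buffer. But these little lipid-protein rafts can boost numbers when empty, too. Nobody knows why, and without empty disks you would overrate the protein.

Now take antibody staining of marrow cultures. Leave the antibodies out of your control, and any extra fluorescence seems to mean recognition. Mast cells, though, hold on to antibodies regardless of specificity, probably through their granules. You need an irrelevant antibody to see that.

Both naive controls take away an entire object in order to test one of its properties, so that property collects the credit for everything. Try this one.

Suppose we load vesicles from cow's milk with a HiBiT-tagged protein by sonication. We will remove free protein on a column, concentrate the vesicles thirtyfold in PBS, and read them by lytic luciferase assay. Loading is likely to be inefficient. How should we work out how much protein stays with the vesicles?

The vesicle is our disk, and detection of the tag is our antibody recognition. If milk components produce light with the reagent, a PBS blank will make loading look better than it is. The antibody case also suggests how to refine an empty carrier: keep the protein, and remove only what makes it recognisable.

I can't tell you that milk vesicles do this. We do know that untagged MMLV/VSV-G virus-like particles give lytic HiBiT signal while buffer and untransfected medium give next to none. Scarce cargo therefore has to be judged against matched untagged particles.

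So load about three independent batches with untagged protein, using the same sonication, column and concentration. Count the vesicles, read equal numbers, and subtract the untagged mean. Take the difference to your standard curve only if it exceeds three standard deviations of those batches.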